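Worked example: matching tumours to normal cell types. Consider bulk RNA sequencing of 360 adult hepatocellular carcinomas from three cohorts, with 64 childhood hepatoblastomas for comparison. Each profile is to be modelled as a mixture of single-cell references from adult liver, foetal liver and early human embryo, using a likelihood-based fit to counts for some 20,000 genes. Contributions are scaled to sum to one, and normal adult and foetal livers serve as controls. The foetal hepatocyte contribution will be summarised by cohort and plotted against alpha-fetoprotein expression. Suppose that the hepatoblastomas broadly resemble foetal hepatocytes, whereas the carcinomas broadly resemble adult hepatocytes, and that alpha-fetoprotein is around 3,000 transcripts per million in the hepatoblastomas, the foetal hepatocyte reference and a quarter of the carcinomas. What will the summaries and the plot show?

The main thing I'd check is whether alpha-fetoprotein alone could make a carcinoma look foetal, since it appears on one axis of your plot and feeds into the other. At 3,000 transcripts per million, it makes up only 0.3% of the transcripts. Raising the foetal weight to explain it also predicts other foetal transcripts that are absent, and too little of the adult programme, including abundant drug-metabolising enzymes. A count likelihood pays for all those mismatches. As a rough illustration, if 10% of the foetal reference consists of transcripts that the tumour lacks, the balance falls near 0.3 divided by 10, or a 3% foetal contribution. For that gene to dominate, the references would have to be nearly identical elsewhere, and they are not.

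Your tumours also differ from the references in being bulk tissue, with different capture biases and more stroma. Those errors need not cancel on scaling to one, and may shift the absolute weights. However, they would have to rival the whole adult–foetal difference to reverse the ordering, and your normal liver controls would expose a distortion that large.

You should therefore see a high foetal hepatocyte contribution in the hepatoblastomas and a low one in all three carcinoma cohorts. On the plot, the quarter of carcinomas with high alpha-fetoprotein will sit at the same expression level as the hepatoblastomas but well below them in foetal contribution, perhaps a few points above the other carcinomas. Refitting without that gene should barely change the picture.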